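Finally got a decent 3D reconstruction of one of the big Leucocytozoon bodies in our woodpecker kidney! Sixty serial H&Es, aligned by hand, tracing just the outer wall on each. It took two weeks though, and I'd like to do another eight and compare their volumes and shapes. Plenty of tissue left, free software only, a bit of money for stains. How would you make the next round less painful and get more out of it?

Automate the alignment and trace fewer sections. Register the images in Fiji with TrakEM2, using rigid alignment because elastic warping can distort the shapes you want to compare. Then outline every third to fifth section, interpolate, and export the masks to 3D Slicer for volume, axis lengths and shape.

- Test the shortcut on your existing stack by dropping sections and seeing when the result changes.
- Get volume by summing the outlined areas and multiplying by their spacing. This needs no alignment, and 10 to 15 evenly spaced sections with a random start usually suffice.
- Trace the enlarged host nucleus and nearby vessels too, starting with your existing stack. That nucleus marks a megalomeront. Without it, you may be outlining a vessel packed with ordinary meronts, so look for a cellular lining, erythrocytes inside and connections to capillaries. How often this happens is unknown, but compare any such clusters, and undetermined bodies, separately.
- Spend the stain money first on smooth muscle actin immunostaining of doubtful walls, read alongside the anatomy since capsules can label too. Then use Masson's trichrome or picrosirius red for collagen (present in both capsules and vessel walls), and Feulgen for DNA, using the skipped sections. Save a few unstained for in situ hybridisation or PCR.
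- Cut ribbons at a constant 4 or 5 µm, log every lost section, and align on surrounding tubules and vessels, since aligning on the parasite straightens it artificially.

Choose blocks with several bodies so that one series yields several reconstructions, and keep those with both ends captured. Process everything alike to keep shrinkage comparable, and take one body through the whole workflow before cutting the rest.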